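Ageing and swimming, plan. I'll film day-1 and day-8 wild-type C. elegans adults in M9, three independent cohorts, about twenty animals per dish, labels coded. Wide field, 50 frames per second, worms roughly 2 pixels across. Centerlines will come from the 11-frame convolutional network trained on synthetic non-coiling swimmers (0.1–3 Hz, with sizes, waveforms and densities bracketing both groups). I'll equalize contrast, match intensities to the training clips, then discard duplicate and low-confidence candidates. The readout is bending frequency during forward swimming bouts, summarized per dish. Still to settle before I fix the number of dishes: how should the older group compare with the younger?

If I follow a worm into the dish, it is lifted off food, dropped into M9 and, after a brief disturbance, settles into steady swimming. Could the wait change its state? An old animal may tire sooner, and prolonged swimming brings spells of rest. But those mostly develop over tens of minutes to hours, and I'm scoring only forward bouts. After a few minutes, each worm should still be showing what its muscles and nerves can do, and by day 8 those have deteriorated.

That older worm also bends less regularly and may curl, so I wonder whether a network raised on simulations will lose it or misplace its centerline. To erase the age difference, it would have to miscount whole bends or miss most slow swimmers. That seems unlikely when training brackets both groups' sizes, waveforms and densities, and intensities are matched. Even two pixels across, a worm is tens of pixels long, and a 2 Hz cycle spans 25 frames, so small positional errors barely affect frequency. Coiled or motionless animals fall outside my readout anyway, and losing a few feeble swimmers would only narrow the gap.

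I therefore expect the day-8 adults to bend more slowly and vary more. My rough estimates are 1.5–2 Hz on day 1 and 0.8–1.4 Hz on day 8. I'd choose the dish number to detect a conservative 20% decline, starting with about four dishes per age per cohort, each filmed after the same short settling period.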